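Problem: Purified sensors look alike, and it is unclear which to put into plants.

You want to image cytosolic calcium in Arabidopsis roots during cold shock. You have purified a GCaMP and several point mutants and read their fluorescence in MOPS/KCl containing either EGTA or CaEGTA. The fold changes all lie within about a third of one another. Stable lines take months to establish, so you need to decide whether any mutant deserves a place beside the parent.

Possible cause: These buffers lack magnesium, which is free in cytosol at roughly 0.5–1 mM. Mg²⁺ binds calmodulin and can raise a GCaMP's calcium-free fluorescence severalfold while leaving its saturated fluorescence unchanged. One substitution can greatly alter this response, so sensors that tie in your assay may differ widely in cells.

Remedy: Keep all the candidates until you have completed these steps.

1. At matched protein concentration, read each sensor calcium-free and calcium-saturated, both with and without 1 mM free Mg²⁺. Allow for chelation when calculating free ions, and match root cytosolic pH.

2. Calculate R = Fsaturated/Fcalcium-free and rank by the value with magnesium. This is the essential correction. Check that the order holds at 0.5 and 2 mM.

3. Calculate M, the calcium-free signal with magnesium divided by that without. If only the baseline moves, magnesium divides R by M, so a tripled baseline leaves a third of the fold change.

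4. Measure Kd, the Hill coefficient n and any relevant kinetics with magnesium present, since competition can weaken apparent calcium affinity.

5. Estimate activation at resting calcium c as θ = cⁿ/(Kdⁿ + cⁿ). Maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Rely mainly on ratios between sensors, because cellular responses can be half of R − 1 or less.

6. Compare saturated brightness separately. A sensor with a wide range may still be too dim to image.

7. Test the finalists together in root cells with ionomycin and cold shock. Plateaus or non-exponential decays may signal saturation, which distorts amplitudes and kinetics.

Limits: Evidence for this effect comes from a few related sensors under narrow buffer conditions, and its role inside cells is inferred. Gains need not transfer between cell types, so let the root measurements settle your choice.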